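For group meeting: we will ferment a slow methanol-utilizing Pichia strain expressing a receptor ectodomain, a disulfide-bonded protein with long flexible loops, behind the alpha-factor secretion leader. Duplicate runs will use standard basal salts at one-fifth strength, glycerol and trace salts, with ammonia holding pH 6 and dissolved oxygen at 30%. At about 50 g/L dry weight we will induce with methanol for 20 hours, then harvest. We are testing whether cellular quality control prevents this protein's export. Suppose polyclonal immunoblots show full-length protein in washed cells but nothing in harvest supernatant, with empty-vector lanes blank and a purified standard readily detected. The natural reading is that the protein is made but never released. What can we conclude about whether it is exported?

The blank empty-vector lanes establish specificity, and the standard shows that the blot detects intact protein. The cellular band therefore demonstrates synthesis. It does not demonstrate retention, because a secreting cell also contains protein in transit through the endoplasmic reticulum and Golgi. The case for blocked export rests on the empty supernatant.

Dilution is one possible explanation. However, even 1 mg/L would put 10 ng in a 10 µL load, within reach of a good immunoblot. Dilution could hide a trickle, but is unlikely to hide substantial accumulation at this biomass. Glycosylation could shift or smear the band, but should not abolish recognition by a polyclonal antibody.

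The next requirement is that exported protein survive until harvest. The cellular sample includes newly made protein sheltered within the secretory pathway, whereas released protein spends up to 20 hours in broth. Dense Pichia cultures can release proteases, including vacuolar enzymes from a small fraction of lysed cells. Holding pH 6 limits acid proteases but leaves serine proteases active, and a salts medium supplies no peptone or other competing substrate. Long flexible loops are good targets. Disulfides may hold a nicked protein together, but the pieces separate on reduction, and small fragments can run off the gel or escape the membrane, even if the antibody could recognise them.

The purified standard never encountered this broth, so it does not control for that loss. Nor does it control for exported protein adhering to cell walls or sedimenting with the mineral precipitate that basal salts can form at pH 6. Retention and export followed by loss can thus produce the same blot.

Separating them calls for a culture in which released protein has a fair chance of surviving, which raises the question of whether one-fifth salts adequately feed 50 g/L of cells. No nitrogen salt is listed. Ammonium enters only as ammonia neutralizes acid, so diluting the phosphoric acid fivefold shrinks the initial pool from roughly 350 mM to 70 mM. That alone supports about 12 g/L of dry cells, and a steady pH does not prove that later additions keep pace.

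Whether so small a reserve harms the product is beyond this calculation. Experimental results indicate that it can: secreted protein in these media sometimes disappears completely through sudden proteolysis, which extra ammonium can prevent. This rests on a narrow range of proteins, and starvation-induced protease release is a hypothesis.

Both fermentations should receive 5 g/L ammonium chloride before pH adjustment. Ammonium readings and reducing immunoblots of supernatant at intervals of a few hours would then show whether nitrogen holds up and whether product emerges and persists.

For group meeting, the supposed blots demonstrate synthesis only. They cannot implicate cellular quality control while complete degradation in a nitrogen-poor medium remains a credible alternative.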